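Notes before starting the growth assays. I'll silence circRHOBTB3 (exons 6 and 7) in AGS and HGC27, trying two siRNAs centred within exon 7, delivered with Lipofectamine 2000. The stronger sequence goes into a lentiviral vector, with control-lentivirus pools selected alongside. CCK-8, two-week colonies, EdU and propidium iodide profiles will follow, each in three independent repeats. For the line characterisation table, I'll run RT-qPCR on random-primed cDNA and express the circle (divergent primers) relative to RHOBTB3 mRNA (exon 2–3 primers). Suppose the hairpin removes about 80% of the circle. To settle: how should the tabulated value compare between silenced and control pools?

The ratio should be roughly similar in both pools, and is unlikely to show the full fivefold drop. Exon 7 is also in linear RHOBTB3 mRNA, so the hairpin targets both, and cleaved mRNA decays, taking the exon 2–3 signal with it. If each falls by 80%, the ratio is 0.2/0.2, or unchanged. Unequal knockdown would shift it: a 60% mRNA loss gives half the control value.

Growth effects from these pools could therefore reflect loss of RHOBTB3 protein. Before starting, redesign the siRNAs across the exon 7–exon 6 back-splice junction, normalise circle and mRNA separately to a housekeeping gene, and confirm that the mRNA is spared.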